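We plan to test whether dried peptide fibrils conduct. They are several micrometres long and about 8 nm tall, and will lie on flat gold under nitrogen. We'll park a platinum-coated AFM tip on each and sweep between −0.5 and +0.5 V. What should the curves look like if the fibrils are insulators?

Your two electrodes will be very close together, and the amplifier will count everything that passes between them. In such an arrangement, current arriving by an unintended route gets credited to the specimen.

Here the fibril holds the tip only 8 nm from the gold. Tunnelling reaches a nanometre or two, so you might expect flat curves. With nanoparticles, however, leakage of unknown origin can imitate conduction up to about 20 nm. I would suspect the same for fibrils, in which case an insulating peptide could give a convincing slope. Labs report mixed results, and some see almost nothing through a few nanometres, so you need to check your instrument.

A slope can be assigned to a fibril only above the height where known insulators and conductors become distinguishable. Put vaterite and gold particles on the same substrate, covering heights from below 8 nm to beyond 20 nm. Vacuum-dry everything overnight, and keep the tip type and settings fixed. Plot the slope near zero bias against the tip's contact height, and find where vaterite falls to the noise while gold stays high. If your fibrils lie below that height, report any current as indistinguishable from tip–substrate leakage.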